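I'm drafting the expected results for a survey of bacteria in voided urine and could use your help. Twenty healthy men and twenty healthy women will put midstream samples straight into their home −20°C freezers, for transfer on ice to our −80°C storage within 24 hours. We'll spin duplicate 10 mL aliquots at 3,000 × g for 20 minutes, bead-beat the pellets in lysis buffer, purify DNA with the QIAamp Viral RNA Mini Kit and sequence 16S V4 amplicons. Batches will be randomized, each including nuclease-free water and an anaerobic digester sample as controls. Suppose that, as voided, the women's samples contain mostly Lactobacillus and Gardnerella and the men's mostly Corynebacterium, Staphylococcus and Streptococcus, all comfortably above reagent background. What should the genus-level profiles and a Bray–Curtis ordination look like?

A 16S profile reflects the relative numbers of gene copies recovered from the pellet. Your spin collects bacteria and the shed epithelial cells that carry them, bead-beating opens tough Gram-positive walls, and the kit's silica membrane binds DNA as well as RNA, despite its name. V4 sequencing can identify all five genera, although copy number and extraction efficiency will shift their percentages somewhat.

For the stay in a home freezer to change the picture, some genera would have to multiply or lose most of their DNA. A small urine sample cools quickly and freezes within a few hours, leaving little opportunity for growth, and DNA degradation over a day at around −20°C is negligible. Thawing may rupture some fragile cells before the spin, but your dominant genera have sturdy Gram-positive-type walls. Both sexes' samples also get the same handling, so storage won't create or erase a difference this large.

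You should therefore expect the women's profiles to be dominated by Lactobacillus and Gardnerella, probably with some women rich in one and others carrying a mixture. The men's profiles should consist mostly of Corynebacterium, Staphylococcus and Streptococcus, in proportions that vary between individuals. Both groups will have a tail of minor genera.

Because the sexes share little of their dominant membership, between-sex Bray–Curtis dissimilarities should be high, and the ordination should show clear separation, most likely along the first axis. Women may spread along a Lactobacillus-to-Gardnerella gradient, while men form their own loose cluster. Duplicates should sit close together, and PERMANOVA using one merged profile per participant should support the sex difference.

The digester controls should cluster tightly across batches, well away from the urine, so plot a urine-only ordination as well. The water controls should yield few reads, mostly from reagent contaminants, and the urine samples should group by sex with little sign of batch.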